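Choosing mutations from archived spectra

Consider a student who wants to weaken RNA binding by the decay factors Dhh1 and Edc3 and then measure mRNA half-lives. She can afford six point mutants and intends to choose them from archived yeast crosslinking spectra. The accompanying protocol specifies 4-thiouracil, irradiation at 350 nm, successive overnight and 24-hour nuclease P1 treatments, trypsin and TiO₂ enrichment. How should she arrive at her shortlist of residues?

A residue can reach the shortlist only if the search recognises the peptide that contains it. Since P1 releases 5′-monophosphates, the natural modification to specify is 4-thio-UMP less H₂S, at +306.0253 Da. Under this protocol, however, first place goes to an adduct one HPO₃ heavier, at +385.9916 Da. Any contact represented solely by that form would be absent from a conventional search. The second phosphate resides predominantly on the nucleotide, and the chemistry that puts it there is unresolved.

The student should first specify both masses and allow two missed tryptic cleavages, as the majority of crosslinked peptides are incompletely cut. She should then repeat the search without the heavier mass, holding the false discovery rate at 1%. There is no dependable figure for the improvement, so her test is whether additional spectra are matched with good fragment coverage.

Next comes fragment scoring. A reasonable first setting treats the adducts as cleavable, with remnants of +94.0167, +226.0590 and +306.0253 Da. She should vary this list and adopt the version with the most matches at the same error rate. Whether it beats non-cleavable scoring is unsettled, so that search belongs in the comparison as well.

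She must then examine each candidate, because mutating a phosphorylation site could alter decay for reasons other than lost RNA contact. When fragments assign the extra phosphate to a serine, threonine or tyrosine distinct from the crosslink, the species is a crosslinked phosphopeptide. When they cannot place it, interpretation must wait for lambda phosphatase and mock-treated samples. The enzyme lowers ordinary phosphopeptide identifications roughly tenfold while the two-phosphate adduct keeps its lead, although this cannot certify an individual residue.

If the heavier mass supplies credible new matches, she should choose her six mutants from the well-localised contacts of both adducts. If it supplies none, she should set it aside and choose from the monophosphate results.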